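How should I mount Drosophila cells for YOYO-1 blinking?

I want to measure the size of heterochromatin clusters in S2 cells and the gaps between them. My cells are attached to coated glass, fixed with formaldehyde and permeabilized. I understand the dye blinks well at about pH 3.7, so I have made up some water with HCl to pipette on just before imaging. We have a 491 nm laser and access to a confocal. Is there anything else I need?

Leave the HCl on the shelf and let an enzyme make the acid over an afternoon. A sudden drop to that pH can cost a fixed nucleus something like 40% of its volume in ten minutes, pulling together the very clusters you want to measure. You might expect water to swell them, but they contract, for reasons nobody has pinned down. You would also get more haze, fewer events and quicker bleaching.

Start with an RNase treatment. Stain for 45–60 minutes in roughly 12 nM YOYO-1 so the middle of each nucleus is labeled, then rinse.

Next, mix PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, and seal your cells in it right away. It strips out oxygen while gluconic acid builds up. Don't borrow yesterday's tube, since that has already turned acidic and would deliver the same shock. Don't substitute pyranose oxidase either, or the pH won't drop.

Set up a spare mount for pH readings. You should be under 4 after about three hours and close to 3.7 after five. Start acquiring at 1–2 kW/cm² once brightness is down to around 20% and you can see individual flashes.

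The 40% comes from sparse evidence in human cells, so test your fly cells. Feed them EdU for about 12 minutes, fix, and couple a far-red dye. Take 3D confocal stacks of identical nuclei on both sides of the acidification, comparing their volumes and the distance from each focus centroid to its nearest neighbor. Count the spots as well. Losing about 10% is normal and nudges distances upward, which by itself is no proof of swelling. This test won't vouch for details below confocal resolution.

Finally, don't apply any fixed shrinkage correction to these slow mounts, and don't count on enlarging an HCl image to restore its cluster shapes.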